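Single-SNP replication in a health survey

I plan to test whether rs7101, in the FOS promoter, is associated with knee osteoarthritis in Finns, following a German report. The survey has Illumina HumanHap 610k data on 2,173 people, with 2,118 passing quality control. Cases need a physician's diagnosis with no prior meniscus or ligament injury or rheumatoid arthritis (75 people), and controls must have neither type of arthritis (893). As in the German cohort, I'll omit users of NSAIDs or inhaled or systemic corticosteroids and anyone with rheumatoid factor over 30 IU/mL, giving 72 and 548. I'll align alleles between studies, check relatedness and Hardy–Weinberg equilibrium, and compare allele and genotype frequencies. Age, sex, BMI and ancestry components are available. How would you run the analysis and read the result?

Run additive logistic regression on the 72 cases and 548 controls, adjusting for age, sex, BMI and a few ancestry components. Report the odds ratio and 95% interval for the German risk allele, with frequency comparisons as secondary results. An effect in the same direction at p < 0.05 supports replication, while a null result is inconclusive if its interval includes the German estimate.

One prespecified SNP needs no genome-wide correction, but 72 cases limit precision. Assuming an allele frequency near 0.3, you have roughly 80% power for an odds ratio of 1.7 and could easily miss 1.2.

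The exclusions remove 39% of controls and only 4% of cases, but that biases the comparison only if rs7101 is related to medication use or rheumatoid factor. Even a three-point allele frequency difference between excluded and retained controls, large for such mixed traits, would shift the control frequency by about one point, against a standard error of roughly four for the case–control difference. Keep the exclusions, since they match the study you are replicating.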